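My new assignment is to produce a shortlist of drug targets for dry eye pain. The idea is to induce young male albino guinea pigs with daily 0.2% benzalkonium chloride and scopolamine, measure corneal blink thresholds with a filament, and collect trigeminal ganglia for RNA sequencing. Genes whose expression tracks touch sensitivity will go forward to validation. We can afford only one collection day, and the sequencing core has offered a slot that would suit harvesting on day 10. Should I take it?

My shortlist will only be about hypersensitivity if the animals are hypersensitive when I collect. On day 10 they won't be. Working experience with this regimen is that the corneas are then almost numb, with swelling and sometimes ulcers. I would be sequencing ganglia from the opposite sensory state and calling the hits pain targets. The numbness might come from surface injury or from direct nerve damage, but I don't need to settle that to pick a date.

With dosing maintained, hypersensitivity is present by day 21 and lasts through day 35. I will arrange veterinary monitoring and humane endpoints for the severe injury, then dose through the numb stretch as welfare allows, without writing off unresponsive animals as denervated.

On day 21 I will take masked thresholds and do slit-lamp examinations. Before harvesting, I want ulcers largely healed and blinks at a longer, softer filament than in saline controls collected alongside. I am declining the slot and asking for one that fits a day 21 harvest.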